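On spotless bedding, a 13-day-old mouse pup may freeze instead of crawling to its anesthetized mother, probably because nothing underfoot smells familiar. Its approach looks weak until some home bedding is mixed into the floor.

A fungal protein that suppresses plant immunity likewise seems inert beside the immune receptor alone. Only when the fungal trigger is added is there any cell death for it to prevent. Both tests omit the circumstance in which an ability shows.

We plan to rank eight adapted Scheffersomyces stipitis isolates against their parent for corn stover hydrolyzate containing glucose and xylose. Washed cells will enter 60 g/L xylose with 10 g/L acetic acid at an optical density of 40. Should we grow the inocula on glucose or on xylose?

One option removes a step that real use requires, and skill at a skipped step goes unmeasured. Here the counterpart of the bedding or trigger is the change of sugar: hydrolyzate cultures consume glucose first, then induce xylose metabolism under acid stress. Adaptation may improve that switch, so xylose-grown inocula could make good isolates look ordinary.

Glucose is therefore the closer match. However, preculture sugar can reverse rankings, and glucose alone can hide gains in induced rate, so run both.

1. Grow every strain separately on 50 g/L glucose and xylose.
2. Harvest while sugar remains, wash and pitch promptly.
3. Measure specific uptake from pitching, so that lag counts.
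4. Rank each preculture separately, favoring the glucose-grown order for this hydrolyzate.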